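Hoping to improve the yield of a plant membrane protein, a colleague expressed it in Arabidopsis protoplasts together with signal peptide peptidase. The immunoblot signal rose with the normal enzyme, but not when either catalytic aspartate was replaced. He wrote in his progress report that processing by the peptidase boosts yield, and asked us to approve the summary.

Replacing the catalytic aspartates is the customary test, but it can remove protective binding along with cleavage. His protein might simply be sheltered, uncut, by an interaction that needs both residues. Before approving, we should request a PAL-motif mutant with both aspartates preserved, normal expression and localization, and no activity on a known substrate. He should measure yield and co-immunoprecipitation for every variant. High yield with that mutant would show that processing is unnecessary. Low yield with all inactive variants would support his claim only if they still bind the protein.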